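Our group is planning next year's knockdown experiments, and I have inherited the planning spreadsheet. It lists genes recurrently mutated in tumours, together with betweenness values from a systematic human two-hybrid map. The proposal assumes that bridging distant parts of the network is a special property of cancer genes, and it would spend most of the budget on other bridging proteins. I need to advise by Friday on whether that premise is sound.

The essential step is to build comparison sets that do the same biological jobs as the cancer genes but have no cancer link. Cancer genes favour particular processes, and those processes may bridge the network anyway. A systematic map retains such real differences, and equalising degree would not equalise function. We could end up paying to rediscover where signalling proteins sit.

I will start from Gene Ontology biological process annotations plus ancestors, discarding electronic evidence and anything inferred from physical interactions. I want terms with at least 500 genes whose children all fall below that threshold, which I can adjust to obtain several dozen. Only annotated genes on the map qualify, and cancer genes from this or related lists are barred from the pool.

Since one gene contributes to several terms, I cannot sample term by term. I will draw a random set S as large as the cancer set D and compute Σₜ(Dₜ − Sₜ)², using their gene counts for each term t. Then I will repeatedly propose replacing a random member with a random unused pool gene, keeping only replacements that lower the sum. Each run ends at zero or 100,000 proposals, by which time it should have levelled off. I need 1,000 independent runs, plus unmatched draws from that pool.

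My checks are that matching sharply reduces the distance, that mean terms per gene agree with D, and that the sets are not near copies. Next I will plot betweenness quantiles across the interquartile range against both controls, taking p at each quartile as the share of sets at least as extreme. I will rerun with finer terms.

Friday's advice will show both comparisons. If matching removes the excess, the premise lacks support beyond function. The excess may well survive, which would strengthen the case for the experiments, although causation, unannotated genes and gene-specific study bias would remain open.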